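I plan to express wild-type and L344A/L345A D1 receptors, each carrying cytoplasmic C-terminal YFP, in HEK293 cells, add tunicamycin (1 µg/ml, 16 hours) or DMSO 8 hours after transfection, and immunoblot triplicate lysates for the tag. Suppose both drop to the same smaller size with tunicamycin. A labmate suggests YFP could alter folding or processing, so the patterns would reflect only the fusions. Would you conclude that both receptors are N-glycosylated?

The first thing I'd look at is which side of the membrane the YFP is on. It's on the cytoplasmic tail, whereas N-glycans are attached in the ER lumen, to parts of the receptor that end up outside the cell. So the tag never meets the glycosylation machinery, and it can't be carrying the sugar responsible for your shift.

Could it act indirectly through folding? For that to overturn the conclusion, YFP would have to cause glycosylation of a receptor that otherwise has none. But D1 has its own consensus sites in the N-terminus and second extracellular loop, and these are mostly modified as the chain enters the ER, before a C-terminal YFP has even been made. A tag might plausibly alter expression or export efficiency, and with it the proportion of mature glycan, but that comes after the attachment you're asking about. Both constructs also carry the same tag, and each is compared with its own DMSO control.

The pattern makes sense, too. Adding tunicamycin at 8 hours means most of the receptor is made with glycosylation blocked, and two leucine-to-alanine changes remove only about 84 Da, so the bare proteins should run together.

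So yes, I'd conclude that both receptors are N-glycosylated, and that L344 and L345 aren't required for glycan addition. I wouldn't repeat it with untagged receptors to make that claim.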